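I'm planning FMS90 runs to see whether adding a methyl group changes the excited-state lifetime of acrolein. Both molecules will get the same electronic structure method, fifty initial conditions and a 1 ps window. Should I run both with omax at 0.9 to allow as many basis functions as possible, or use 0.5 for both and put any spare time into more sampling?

Best answer: Before turning any limit up, ask whether it is also a minimum requirement somewhere else. If it is, extra tolerance at one stage comes with extra selectivity at another. Using the same value for two systems doesn't guarantee that the error cancels, because they may lose different shares of their candidates.

In your case, the high setting accepts only children that closely match their parents. The methyl group could change how often that happens. Both lifetimes might come out too long, by unequal amounts, and you could mistake the difference for chemistry. That is only a suspicion for these molecules, but nothing assures you of a larger basis in return.

Take your second option. FMS90 uses omax as the overlap a child must exceed with its parent at spawning, and again as the overlap it must stay below with existing functions after back-propagation. This is why 0.9 and 0.1 can each suppress population transfer. Use 0.5, and rerun a subset for each molecule at 0.4 and 0.6 from identical initial conditions. A real methyl effect should persist across that range.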